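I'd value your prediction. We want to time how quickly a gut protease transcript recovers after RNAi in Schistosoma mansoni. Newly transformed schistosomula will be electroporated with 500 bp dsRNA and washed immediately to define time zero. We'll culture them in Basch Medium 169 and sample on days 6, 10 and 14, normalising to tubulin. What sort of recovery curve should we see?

Quite a lot rests on your time zero, which treats loading as an instant event. Any washout experiment needs the effect to be established before the supply is withdrawn. If the agent actually accumulates from the surroundings over time, withdrawing it early prevents the effect, and the later samples have nothing to recover from.

Your pulse is meant to do the loading, but the dsRNA you wash away may be the real supply. I'd expect a nearly flat line close to control levels. It would be easy to read that as complete recovery by day 6, and to conclude that silencing is short-lived.

In worms this young, sustained soaking can account for most silencing by long dsRNA, probably because they begin ingesting it almost at once. Day-6 knockdown after pulsing and washing is about 0–15% for gut transcripts and 50% for tegument transcripts, compared with over 75% for either after soaking alone.

I would leave out the pulse, soak at 30 µg/ml for six days, and only then wash and start the clock. Other labs have had mixed outcomes, so measure the transcript on the day of washing against an irrelevant-dsRNA control, and follow recovery only if it has fallen substantially.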